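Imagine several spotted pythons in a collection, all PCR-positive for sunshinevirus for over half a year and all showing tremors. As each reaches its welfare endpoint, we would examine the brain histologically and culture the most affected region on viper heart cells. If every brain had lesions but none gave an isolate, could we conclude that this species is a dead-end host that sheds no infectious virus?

Best answer: Your argument assumes that the worst-affected tissue is the best place to find a viable agent, so that failure there implies failure everywhere. Long infections can break that assumption. An organ may bear the marks of disease while the agent is produced and released somewhere else.

You would be testing brains and drawing conclusions about what leaves the mouth and cloaca. The error would run towards false reassurance, and might release shedding snakes from quarantine.

Carpet pythons infected for months give just the result you describe, with damaged brains that grow nothing, yet their swabs and often their liver and kidney contain culturable virus. Immune-mediated injury is one unproven explanation. Whether spotted pythons behave alike needs a direct check.

Collect oral-cloacal swabs weekly during life, keeping frozen portions, and pick each animal's peak sample by qPCR. Clarify it, filter at 0.45 µm, and culture with antibacterial and antifungal agents. Also culture pooled liver and kidney at necropsy. Passage weekly, look for syncytia, and confirm by supernatant qPCR against samples from uninfected snakes. One confirmed swab isolate would show infectious shedding, whatever the brains gave.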